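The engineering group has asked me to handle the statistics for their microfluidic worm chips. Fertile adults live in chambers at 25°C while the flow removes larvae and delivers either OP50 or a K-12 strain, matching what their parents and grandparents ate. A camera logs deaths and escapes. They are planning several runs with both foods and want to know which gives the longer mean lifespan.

Two *E. coli* diets at 25°C suggest a difference concentrated in early adulthood, with survival converging afterward. Logrank could bury a mean gain of roughly 15% under late deaths.

Chips might shift that timing, so I'll check a pilot's log mortality plot. If it agrees, I'll prespecify generalized Wilcoxon, setting `rho = 1` in R's `survdiff` and stratifying by run, so early deaths weigh more. The engineers will also get logrank, but I'll bound the effect only with the confidence interval for the Kaplan-Meier mean difference.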